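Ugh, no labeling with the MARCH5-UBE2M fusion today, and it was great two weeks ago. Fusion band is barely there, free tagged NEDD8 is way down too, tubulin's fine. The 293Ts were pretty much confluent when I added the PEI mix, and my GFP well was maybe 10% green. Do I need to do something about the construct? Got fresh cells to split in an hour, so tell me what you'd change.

Leave the construct alone for now. This looks like poor transfection, most likely from confluent cells, since GFP, the fusion and tagged NEDD8 all dropped together.

1. Seed today's cells for 60 to 70% confluence tomorrow, roughly 500,000 per well of a six-well plate or 3 million per 10 cm dish. Plate a second set a third lighter so you can pick the better one.
2. Thaw a fresh PEI aliquot, since tired PEI is the next suspect. Use about 2 µg total DNA per well or 10 µg per dish, with 3 µg PEI per µg DNA. Mix in serum-free medium, wait 15 minutes and add dropwise.
3. Use the plasmid preps and ratio that worked two weeks ago. If you've changed preps, check their concentration and run them on a gel.
4. Check GFP at 24 hours, and only go on to labeling if at least 60% of cells are green.

An extra GFP well with the old PEI will tell you whether to bin it. If both wells are poor, try borrowed PEI or a lipid reagent, then thaw an early passage and test for mycoplasma.

Run any leftover good lysate on the next blot. I'd only re-prep and sequence the fusion if GFP and NEDD8 recover and its band doesn't.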